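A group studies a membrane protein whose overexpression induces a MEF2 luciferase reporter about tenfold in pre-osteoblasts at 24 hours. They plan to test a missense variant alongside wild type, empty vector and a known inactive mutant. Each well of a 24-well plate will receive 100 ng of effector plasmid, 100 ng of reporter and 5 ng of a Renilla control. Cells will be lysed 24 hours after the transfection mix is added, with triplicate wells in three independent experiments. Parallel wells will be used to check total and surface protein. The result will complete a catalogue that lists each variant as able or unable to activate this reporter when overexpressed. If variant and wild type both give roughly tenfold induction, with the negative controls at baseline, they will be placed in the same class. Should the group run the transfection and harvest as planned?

Overexpression can conceal a partial defect. With 100 ng of effector plasmid and 24 hours for luciferase to accumulate, a weakened protein might be abundant enough to drive the pathway to its ceiling. A variant with a fraction of normal activity could then give the same tenfold induction as wild type, and a single harvest could also miss a slower onset.

Would either possibility put the variant in the wrong class? The catalogue records only whether a protein can activate this reporter when overexpressed. A weak or slow variant that reaches tenfold has done exactly that. A dose series or time course would be needed to claim equal potency, and much more to call the variant harmless, but neither claim is proposed. Lowering the dose could also make this entry harder to compare with the others.

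A missense membrane protein may misfold, remain in the endoplasmic reticulum or be degraded before reaching the surface. The parallel measurements of total and surface protein would reveal substantial losses of that kind and help explain a negative result. They would not overturn a positive one. Nonspecific activation from loading cells with membrane protein is a more direct threat, but an expressed inactive mutant that stays at baseline makes it unlikely, and empty vector accounts for the transfection itself.

Normalization could mislead if the effector suppressed Renilla and inflated the ratio. Producing a tenfold effect that way would require a collapse in Renilla counts that would be obvious in the readings already being collected. Ordinary differences in delivery are covered by the normalization, triplicate wells and three independent experiments. The harvest time is also known to give a large wild-type response in these cells.

The design can therefore support the intended classification with high confidence, although it leaves relative strength unresolved. The group should transfect and harvest as planned and, if both proteins give roughly tenfold induction over quiet controls, list both as able to activate the reporter when overexpressed.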